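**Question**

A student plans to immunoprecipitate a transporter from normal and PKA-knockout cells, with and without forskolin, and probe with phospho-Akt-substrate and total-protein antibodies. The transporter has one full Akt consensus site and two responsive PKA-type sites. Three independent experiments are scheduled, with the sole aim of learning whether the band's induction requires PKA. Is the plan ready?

**Model answer**

One ideal match sits among imperfect ones, and judging by an ideal can exclude real cases. Fly geneticists who screen by PCR product size can similarly discard true mutants, possibly ones with small, distant regulatory lesions. For such an error to matter, however, the conclusion must depend on which candidates were counted.

Akt-substrate antibodies can detect PKA-type sites lacking the −5 arginine, so a band may survive mutation of its only consensus site and disappear only with combined substitutions. All three sites might contribute here. But the student assigns no residue, and asks only whether the whole response needs PKA.

The plan is ready, and needs no site mutants. Divide phospho-signal by total transporter, subtract the untreated value, and compare induction between the two cell lines across the three experiments.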